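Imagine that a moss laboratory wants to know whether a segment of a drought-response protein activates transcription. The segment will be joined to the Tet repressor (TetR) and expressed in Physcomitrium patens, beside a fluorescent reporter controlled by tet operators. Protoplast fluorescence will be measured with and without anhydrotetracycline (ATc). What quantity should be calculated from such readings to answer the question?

Start from what makes up a reading. Let B be the background, including autofluorescence and any promoter leak. Let T be the extra signal obtained with TetR alone, and D the further change on attaching the segment. Then:

Untreated fusion = B + T + D.

ATc releases the whole fusion from the operators, so with complete release:

Treated fusion = B.

The obvious subtraction therefore yields T + D, which equals D only when T is zero. In Plasmodium berghei schizonts, T can account for about all of a repressible fusion's signal. That finding does not settle T in moss, so assume neither silence nor activity. A line expressing TetR alone reads B + T, giving:

D = untreated fusion − untreated TetR alone.

D also reflects protein abundance, so a value near zero leaves the segment unproven. If TetR alone sits at wild-type background, T vanishes and the usual reading holds.

Build single-copy fusion and TetR-only moss lines with the same locus, driving promoter and reporter. Measure both and wild type, with and without ATc, in three independent experiments, and credit the segment only if D is significantly above zero.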